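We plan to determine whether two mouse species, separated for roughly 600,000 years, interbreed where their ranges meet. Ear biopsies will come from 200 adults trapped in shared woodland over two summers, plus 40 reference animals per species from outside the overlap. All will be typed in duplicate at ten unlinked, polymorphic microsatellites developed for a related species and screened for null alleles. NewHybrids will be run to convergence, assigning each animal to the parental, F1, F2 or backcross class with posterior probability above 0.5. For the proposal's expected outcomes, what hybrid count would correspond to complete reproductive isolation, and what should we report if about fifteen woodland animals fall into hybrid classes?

Equating complete isolation with zero hybrids assumes that a purebred mouse is never assigned to a hybrid class. Duplicate typing and null-allele screening limit genotyping artefacts, and convergence makes the estimates stable, but none of these makes ten loci more informative.

After 600,000 years your species may well share microsatellite alleles, through both common ancestry and recurrent mutation to the same length, and your markers are described as polymorphic, not diagnostic. A pure animal carrying two or three alleles commoner in the other species can resemble a first backcross, which is expected to have only five foreign gene copies out of twenty. A threshold of 0.5 accepts that assignment even when it is barely favoured. Your references also come from elsewhere, so alleles native to the woodland population could look foreign. Misassigning 7.5% of pure animals would give fifteen hybrids without any interbreeding. Whether your error rate is that high depends on allele frequencies you have yet to measure.

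The classes matter too. Strongly supported F1s are harder to produce by error than marginal backcrosses, although they show only that the species mate and produce offspring, which could be sterile.

I would therefore define the expected count by simulation. Generate many samples of 200 purebred animals from the reference allele frequencies, allowing for sampling error and modest geographic differentiation, and analyse them with identical settings. Include separate runs containing simulated hybrids to measure detection and fix a defensible threshold before classifying the woodland animals.

In the proposal, say that an absence of interbreeding predicts a count within this simulated false-positive range, which may be well above zero. Report fifteen as putative hybrids, with their classes and probabilities, and infer interbreeding only if their number or support clearly exceeds that baseline. Without it, you run a real risk of reporting hybridization between fully isolated species.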